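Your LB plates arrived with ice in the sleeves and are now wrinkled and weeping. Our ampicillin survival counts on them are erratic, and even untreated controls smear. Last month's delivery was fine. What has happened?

The plates have almost certainly frozen in transit. Ice crystals break up the agar gel, so it wrinkles and releases water on thawing. Cells then spread in the surface film, which explains both the smeared controls and the erratic counts.

Drying won't repair the gel, so please stop using this delivery and repeat the affected counts. Send us the order and lot numbers, with photographs if possible, so we can arrange replacements and check the shipping.

Meanwhile, pour fresh LB plates or use any of last month's that are still in date. Store the replacements inverted at 2 to 8 °C, away from the fridge's back wall, and check that an untreated dilution gives discrete colonies before running a full experiment.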